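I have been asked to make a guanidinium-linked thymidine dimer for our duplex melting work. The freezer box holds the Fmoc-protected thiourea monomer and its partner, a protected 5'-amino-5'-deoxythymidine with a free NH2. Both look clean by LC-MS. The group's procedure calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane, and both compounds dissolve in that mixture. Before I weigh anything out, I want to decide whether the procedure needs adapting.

Iodine and base will give a carbodiimide, so I need to consider what can attack it. When the partner is a secondary amine, such as a morpholino NH, TMP competes despite its bulk, and its adducts become the major side products. That would call for a large excess of N-ethylmorpholine instead. My partner, however, is a primary amine, and the TMP procedure works for those. I have no reason to change the base. I will run it as written and confirm the product at a neutral mass of thiourea + amine − 33.99 Da.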